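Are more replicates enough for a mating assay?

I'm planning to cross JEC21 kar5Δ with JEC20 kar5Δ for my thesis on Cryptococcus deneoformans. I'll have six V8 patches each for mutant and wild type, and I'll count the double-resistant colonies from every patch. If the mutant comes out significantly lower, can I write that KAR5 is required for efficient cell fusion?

**Best answer:** No, however many patches you count. Expect about a third as many colonies from that cross, but its joined cells fuse at close to the wild-type frequency. Whether the shortfall arises in pairing or after fusion is still open.

Mark one parent with Nop1-GFP and mate mutants and controls side by side on V8. At 24 hours, go through roughly 100 tube-joined pairs from each and note what share have fluorescence in both cells. Write that sentence only if the mutant's share is lower too.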